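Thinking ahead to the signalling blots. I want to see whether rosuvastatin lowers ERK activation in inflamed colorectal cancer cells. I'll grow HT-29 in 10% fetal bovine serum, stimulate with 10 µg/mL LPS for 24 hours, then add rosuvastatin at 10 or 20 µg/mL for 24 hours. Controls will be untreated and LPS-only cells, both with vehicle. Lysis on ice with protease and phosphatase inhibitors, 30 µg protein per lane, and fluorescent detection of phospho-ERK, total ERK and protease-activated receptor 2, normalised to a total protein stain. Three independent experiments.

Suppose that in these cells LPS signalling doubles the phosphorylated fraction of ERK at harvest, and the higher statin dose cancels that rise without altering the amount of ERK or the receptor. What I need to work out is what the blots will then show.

The phospho-ERK signal reflects the amount of ERK multiplied by the fraction phosphorylated, while the total ERK antibody detects both forms. The question is whether any treatment or handling step would break that relationship.

LPS might injure the cells, leaving a damaged or selected population. To distort the blots, it would have to kill a substantial share or markedly change their protein composition. HT-29 cells generally tolerate 10 µg/mL LPS in serum and respond mainly with inflammatory signalling, so this is unlikely. Loading equal protein also corrects for modest differences in cell number, and the rise is stipulated here to come from signalling.

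Serum activates ERK too, and a fresh feed shortly before harvest could produce a transient spike. Here the last addition is 24 hours before lysis and the controls share the serum and vehicle, so these contribute a common baseline that is already included in the assumed doubling.

Harvesting could matter if trypsin were used, since it cleaves and activates protease-activated receptor 2 and can stimulate ERK within minutes. Nothing in the plan calls for it, and direct lysis on ice with both inhibitor classes should preserve the phosphorylation and the receptor. Fluorescent detection should readily resolve a twofold change at this loading.

The blots should therefore follow the biology. The phospho-ERK doublet at 44 and 42 kDa should be about twice as strong with LPS alone as in untreated cells, and back near the untreated level, though still visible, with LPS plus 20 µg/mL rosuvastatin. Total ERK and the receptor should be unchanged by the statin after normalisation to total protein. The phospho-ERK to total ERK ratios should be about 1, 2 and 1, respectively. The 10 µg/mL lane will plausibly fall between 1 and 2, although the supposition does not fix its value.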